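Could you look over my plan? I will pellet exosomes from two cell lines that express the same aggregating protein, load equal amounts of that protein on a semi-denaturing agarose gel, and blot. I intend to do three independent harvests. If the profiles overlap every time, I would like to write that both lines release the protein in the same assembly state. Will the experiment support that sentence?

Not by itself. With Sup35 NM from N2a cells, exosomes that match on that gel can differ markedly in small oligomers after cross-linking, so check your system for this. Before adding detergent, treat target-matched vesicles with 0.005% glutaraldehyde for 15 minutes at 37°C, confirming that this dose suits your protein. Stop with Tris, run SDS-PAGE and blot. Include soluble-only exosomes, which can smear when their lysate doesn't. Any difference should persist at equal total protein, across doses and after sonication before you attribute it to assembly. Write your sentence only if the cross-linked patterns also agree.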